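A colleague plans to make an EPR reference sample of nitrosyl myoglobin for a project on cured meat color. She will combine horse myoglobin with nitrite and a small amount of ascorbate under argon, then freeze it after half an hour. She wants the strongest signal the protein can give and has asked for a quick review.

Most people would reduce and freeze, too. Yet in a cytochrome c nitrite reductase variant short of reductant, adding the NO donor DEANO and waiting another hour doubles or triples the nitrosyl signal. Myoglobin needs its own test.

Prepare two anaerobic cuvettes of her mixture. At 30 minutes, add 30 equivalents of DEANO to one and matching solvent to the other, then follow myoglobin's nitrosyl bands for 60 minutes. If donor clearly wins, adopt it and freeze at the plateau. Otherwise, skip it and adjust the time or ascorbate.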